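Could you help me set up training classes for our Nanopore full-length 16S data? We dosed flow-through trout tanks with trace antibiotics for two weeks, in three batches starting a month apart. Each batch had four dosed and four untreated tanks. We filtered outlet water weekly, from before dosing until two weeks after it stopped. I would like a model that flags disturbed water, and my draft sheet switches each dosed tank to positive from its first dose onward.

Outlet profiles come from bacteria suspended in water that is continually being replaced. A low-dose shift can take two weeks to become clear and fade within a week of washout, even while skin stays altered. Longer reads do not change that, so your sheet probably includes control-like positives that would encourage false alarms.

Hold out one batch. Within each remaining batch and date, calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA against concurrent controls, permuting whole tanks. Check whether dosed-to-control distances exceed control-to-control and baseline distances. Read R² against its chance average of 1/(n−1), about 0.14 for eight tanks.

Label baselines and controls undisturbed, and the final dosing day disturbed once divergence is confirmed. Treat week one as uncertain. Mark washout water "no detectable disturbance" unless excess divergence remains, and omit ambiguous sets. Store dosing history separately.

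Then see whether held-out scores rise during dosing and fall afterwards. These timings rest on little evidence, so let your weekly comparisons overrule them, and assess the trout themselves before claiming recovery.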